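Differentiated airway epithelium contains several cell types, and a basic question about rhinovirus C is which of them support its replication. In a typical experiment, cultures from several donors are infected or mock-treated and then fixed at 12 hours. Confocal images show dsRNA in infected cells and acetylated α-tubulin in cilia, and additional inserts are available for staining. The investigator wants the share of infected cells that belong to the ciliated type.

Suppose there are N scorable infected cells, of which C are of ciliated lineage. The target is C/N. If a fraction r of those C cells show a tuft at fixation, counting tufts gives rC/N. This matches the target only when r is 1.

Rhinovirus C can lower r by dispersing apical tubulin, and each affected cell is then called non-ciliated. Sharper imaging cannot restore the tuft, and a blot can look normal because total acetylated tubulin changes little. Estimating C therefore needs a marker that outlasts the damage. CDHR3 declines, but FOXJ1 stays roughly stable at 12 hours. The procedure follows from this.

1. Co-stain for dsRNA (J2, IgG2a, 1:1000), FOXJ1 (2A5, IgG1, 1:200) and nuclei. Both antibodies are from mouse, so use isotype-specific secondaries. Apply directly conjugated anti-acetylated tubulin last.
2. Set thresholds by comparing FOXJ1 in tufted and untufted cells of donor-matched mocks.
3. Acquire full-depth stacks at steps of 1 µm or less, and pair each dsRNA signal with its nucleus in orthogonal views. Expect some peripheral rings with apically displaced nuclei. Leave untraceable cells out of N and list them.
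4. Obtain C by counting all FOXJ1-positive infected cells, regardless of cilia. Add and flag FOXJ1-negative cells with unmistakable tufts. Cells lacking both are non-ciliated.
5. Separately classify tubulin as apical, dispersed or absent, and let T be the number of tufted infected cells.
6. Report C/N and T/N per donor. The share missed by tufts is (C − T)/N.

The evidence rests on one genotype and few donors, and other labs' findings are mixed, so test the assumptions. Immature cells also express FOXJ1 without tufts, but an excess of such cells among infected cells, relative to neighbors and mocks, favors damage. Many tufted, FOXJ1-negative infected cells would cast doubt on the marker. Recheck it for later times or other viruses, and remember that shed cells escape both counts.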